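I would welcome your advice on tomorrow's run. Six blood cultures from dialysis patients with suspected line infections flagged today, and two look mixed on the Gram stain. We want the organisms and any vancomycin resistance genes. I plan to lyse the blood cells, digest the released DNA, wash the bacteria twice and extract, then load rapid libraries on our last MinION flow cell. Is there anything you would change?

Cut the initial lysis, digestion and washes. Bacterial DNA usually predominates once a bottle flags, so those steps could at most turn ten useful reads into about sixteen, and they might leave contaminants that wreck your only flow cell.

Instead, take 1–1.5 mL from each bottle straight into an inhibitor-removing extraction such as BiOstic Bacteremia. Require an A260/230 of at least 2.2. Give any extract that misses it a 1.8× AMPure XP purification, and set it aside if it misses again. Screen out the patients' reads bioinformatically before calling species and genes.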